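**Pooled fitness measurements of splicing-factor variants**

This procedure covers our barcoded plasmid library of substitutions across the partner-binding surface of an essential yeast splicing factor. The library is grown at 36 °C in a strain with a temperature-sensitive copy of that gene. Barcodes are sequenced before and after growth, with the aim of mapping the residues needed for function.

1. Put the same library into a deletion strain kept alive by a wild-type URA3 plasmid, then select for loss of that plasmid on 5-FOA. This is the essential step. Heat-inactivated protein may linger on the partner and exclude weak binders, so their dropout does not prove an intrinsic defect at 36 °C, however well they are expressed.
2. Sequence before and after counterselection, including variants that previously scored well. If the factor self-associates, resident subunits can sustain variants that fail alone.
3. Verify removal with a blot that tells resident from library protein, because survivors retaining wild type distort scores.
4. Grow the shuffled pool at 25 °C and 36 °C to reveal heat-sensitive variants.
5. Compare hosts at 36 °C, normalizing to wild-type barcodes. Experience differs among labs, so establish whether your factor shows any bias. Partly defective normal binders should score alike in both.
6. If weak binders selectively recover, restore the temperature-sensitive protein to test for competition. Build the map from the shuffled pool, where defects are the variants' own.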